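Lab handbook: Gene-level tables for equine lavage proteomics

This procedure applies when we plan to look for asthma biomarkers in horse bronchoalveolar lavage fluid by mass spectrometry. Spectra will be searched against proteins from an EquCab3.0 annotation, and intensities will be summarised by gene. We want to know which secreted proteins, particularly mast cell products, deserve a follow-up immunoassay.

1. Keep protein accessions beside gene symbols, because a symbol alone can send you after the wrong antibody. In horse lavage single-cell RNA-seq, at least one EquCab3.0 annotation yields a leading mast cell marker called RET that is probably a tryptase. A proteomics database could inherit that name.

2. Search the annotation behind your database for RET, TPSAB1 and TPSB2, since the affected releases have not been pinned down. If a named tryptase already carries your signal, use it.

3. Align the RET protein with human tryptases NP_003285.2 and NP_077078.5. This is the deciding step. A close match of roughly 275 residues with the His-Asp-Ser catalytic triad indicates tryptase. A kinase of roughly 1,100 residues keeps its name, and you should then search the database with the human proteins to find tryptase.

4. Check which entries your peptides match, because shared peptides cannot distinguish paralogues.

5. If the peptides belong to a RET entry that aligns as tryptase, list it as "tryptase (annotated as RET)" for traceability, fix its mapping before pathway analysis, and direct any follow-up assay at tryptase.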